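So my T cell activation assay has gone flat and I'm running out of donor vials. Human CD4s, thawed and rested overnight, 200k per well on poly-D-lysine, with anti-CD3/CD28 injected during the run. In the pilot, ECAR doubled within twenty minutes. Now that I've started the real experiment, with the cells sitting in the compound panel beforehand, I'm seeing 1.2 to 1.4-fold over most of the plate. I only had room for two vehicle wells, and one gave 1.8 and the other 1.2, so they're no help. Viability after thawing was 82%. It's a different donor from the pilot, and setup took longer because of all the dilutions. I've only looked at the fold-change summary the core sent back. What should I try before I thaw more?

Ask the core for the raw well-by-well ECAR and OCR traces first. My best bet is that the longer setup left the cells less responsive, but fold change can't separate a weak response from a raised baseline, and two discordant vehicle wells can't exclude real compound effects.

Compare absolute values with the pilot. Low basal OCR and ECAR suggest stressed or missing cells, especially if they worsen in plating order. High basal ECAR with a similar peak suggests preactivation. Abrupt drops at injection suggest detachment, so check the 1.2-fold vehicle well for that. A normal baseline with a small rise points to the donor, stimulus or compounds, with dose dependence favoring the compounds. Check the background wells and final DMSO too, aiming for 0.1% or less throughout.

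Then spend one vial on a small test comparing prompt and delayed setup, each with and without DMSO, using four wells apiece. Add PMA/ionomycin wells, since a response there alone implicates the antibodies or the donor's receptor signaling. If even prompt wells are flat, try fresh antibodies and the pilot donor.

For the real run, prepare the dilutions before touching the cells, recount live cells after the overnight rest (82% at thaw can hide substantial later losses), and drop compounds to fit six scattered vehicle wells.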